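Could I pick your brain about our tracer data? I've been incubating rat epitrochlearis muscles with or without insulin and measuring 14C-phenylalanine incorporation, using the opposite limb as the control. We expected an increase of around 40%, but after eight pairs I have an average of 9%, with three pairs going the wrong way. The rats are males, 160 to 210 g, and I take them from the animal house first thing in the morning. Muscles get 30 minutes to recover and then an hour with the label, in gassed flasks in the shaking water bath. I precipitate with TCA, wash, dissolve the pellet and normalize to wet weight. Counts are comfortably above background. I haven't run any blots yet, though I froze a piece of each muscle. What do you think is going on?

My best bet is that your rats have just finished their night's feeding, so basal synthesis is high and insulin adds little. Try four pairs after an overnight fast.

First, blot your frozen pieces for phospho-Akt and phospho-p70S6K:

- High p70S6K phosphorylation in controls supports the feeding explanation.
- Little Akt response suggests poor insulin delivery. Use fresh insulin at 100 nM with 0.1% BSA to limit adsorption, starting during recovery.
- If both respond well, check the labeling. Include 0.5 mM unlabeled phenylalanine to stabilize precursor specific activity, plus the other amino acids. Normalize to protein in the dissolved pellet, since wet weight and pellet losses add scatter.

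If the response stays small, try rats of 100 to 140 g, whose thinner muscles oxygenate better and generally respond more strongly.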